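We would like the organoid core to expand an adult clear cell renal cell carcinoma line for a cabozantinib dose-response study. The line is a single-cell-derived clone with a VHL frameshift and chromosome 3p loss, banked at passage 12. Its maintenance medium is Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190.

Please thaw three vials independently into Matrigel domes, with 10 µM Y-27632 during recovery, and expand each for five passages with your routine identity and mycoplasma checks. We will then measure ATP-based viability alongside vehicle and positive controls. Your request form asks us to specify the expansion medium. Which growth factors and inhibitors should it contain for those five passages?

Your maintenance medium is rich enough to support normal kidney epithelium, so my first concern would be normal cells overtaking the tumor during five passages. That is a real risk in cultures made from fresh clear cell tumors. Your line, however, came from a single cell and carries a VHL frameshift and 3p loss, so there is no normal population to expand. I see no reason to remove factors to select for tumor cells, and our routine identity checks cover a mix-up with another line.

I next wonder whether the clone could change during expansion. Some drift is possible, but going from passage 12 to about 17 in its established medium is a modest interval, and three independent thaws should help expose an erratic culture. Withdrawing R-spondin1, noggin or an inhibitor would introduce a new selection pressure, which I think is more likely to alter the line than leaving it alone.

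Then I consider what reaches the cabozantinib assay. Y-27632 can affect survival, but it is confined to recovery, and repeated feeding and replacement of the Matrigel should leave essentially none. EGF and FGF10 signal through receptors that cabozantinib does not primarily target, so they may influence the measured sensitivity, as may A83-01 and SB202190. Those are the conditions under which this line is maintained, though, and their direct effects depend on what is in the assay wells. They give me no reason to change how we grow the cells beforehand.

I am confident that the existing recipe is the right one to put on the form. We will use 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190 in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine and 10 mM nicotinamide for all five passages, with 10 µM Y-27632 during recovery only.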